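Can a treatment work well and leave no trace when you check it? Chemically destroying serotonin fibres in a rat's orbitofrontal cortex removes most of the local serotonin, yet levels can be normal three months later, probably because axons regrow. Tissue assayed after lengthy behavioural testing then suggests that the lesion failed. Any effect that wears off can be missed by waiting, so we ask users about timing.

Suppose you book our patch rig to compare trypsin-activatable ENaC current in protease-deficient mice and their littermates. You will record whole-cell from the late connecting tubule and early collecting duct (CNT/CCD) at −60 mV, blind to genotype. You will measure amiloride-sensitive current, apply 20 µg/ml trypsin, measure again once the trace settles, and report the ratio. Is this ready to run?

Your second measurement comes after an open-ended wait, during which the response is free to fade. Trypsin corresponds to the lesion, and the settled trace to the final tissue assay. In these tubules, current usually peaks within 3–5 minutes and then falls, probably through channel degradation, so you would underestimate activation and could miss a genotype difference. There is also a complication that the rats wouldn't tell you about: CNT/CCD current climbs slowly without trypsin, and your ratio would credit that rise to the enzyme.

Please revise the schedule before booking. Wash out and reapply 4 µM amiloride every two minutes throughout, confirming that washout is complete. Record two baseline cycles, the second at −1 minute, and add trypsin to both solutions at zero. Divide each cell's amiloride-sensitive current at +3 minutes by its −1 minute value. Give separate cells of each genotype a mock exchange on the same schedule, and subtract their mean ratio from that of each matching treated cell.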